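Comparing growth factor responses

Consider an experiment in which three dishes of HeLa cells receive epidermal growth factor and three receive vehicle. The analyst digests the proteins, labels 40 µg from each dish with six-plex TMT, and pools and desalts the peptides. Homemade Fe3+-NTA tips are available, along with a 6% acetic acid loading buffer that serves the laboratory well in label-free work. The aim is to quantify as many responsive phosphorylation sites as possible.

TMT-labeled phosphopeptides tend to pass through Fe3+-NTA and TiO2 under conditions that retain unlabeled ones, even though their phosphates are unmodified. For these Fe3+-NTA tips, therefore, replace the 6% buffer with aqueous 0.5% acetic acid, at about pH 3, for equilibration and loading.

Reporter ratios conceal losses because all channels are depleted together. Since no universal recovery figure exists, measure it on a labeled aliquot. Dry, desalt and re-enrich its flow-through and washes in the mild buffer. Each peptide's first-eluate area, divided by its summed area in both eluates, gives an optimistic estimate of recovery.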